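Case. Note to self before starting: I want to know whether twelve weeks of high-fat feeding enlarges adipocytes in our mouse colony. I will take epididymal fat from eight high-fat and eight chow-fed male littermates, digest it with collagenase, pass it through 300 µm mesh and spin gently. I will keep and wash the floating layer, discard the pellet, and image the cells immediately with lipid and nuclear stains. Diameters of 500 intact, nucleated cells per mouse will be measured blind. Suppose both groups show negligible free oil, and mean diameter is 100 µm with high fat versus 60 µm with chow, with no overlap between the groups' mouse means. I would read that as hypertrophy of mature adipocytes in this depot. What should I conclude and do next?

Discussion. For a cell's diameter to enter a mouse's mean, the cell must be released by collagenase, stay intact, pass the mesh, float and be recognized as an adipocyte. The question is whether selection at any of these steps could create a gap of 40 µm between groups whose cells were really alike.

Large adipocytes are known to be fragile, so breakage is the first candidate. However, free oil is negligible in both groups, and losing the largest high-fat cells would shrink the difference. The mesh is three times the larger mean diameter, and any exclusion of very large cells would again work against the result. Fibrosis might reduce release from obese tissue, but it would have to retain small cells with extraordinary selectivity to produce this separation in every mouse.

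Flotation loses cells with little lipid, and the discarded pellet contains precursors and most immune cells. That would matter for a claim about cell number or new adipocyte formation. The claim here concerns mature adipocytes, which float. Missing some very small ones could shift the exact means, but hardly by this much.

At imaging, bare lipid droplets could pass for cells, but the requirement for intact, nucleated objects addresses that. Lipid-laden macrophages may float, yet they are small and would tend to lower the high-fat mean. Measurement is blind, and the absence of overlap is between mouse means, so the result does not depend on treating thousands of cells as independent animals.

None of these routes plausibly explains the finding. A change from 60 to 100 µm corresponds to roughly 4.6 times the volume for a cell of mean diameter, which also fits the known behavior of this depot under high-fat feeding.

The proposed reading can be accepted with high confidence: twelve weeks of high-fat feeding causes hypertrophy of mature epididymal adipocytes in these male mice. The work should proceed as planned, with the difference and its confidence interval reported from eight mouse means per group.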